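Biotin on a 5 kDa tether captures streptavidin poorly when the nanoparticle's surrounding polymer chains are equally long. They probably bury it, and shortening them greatly improves binding without adding any more biotin to the particle.

On cells, the receptor Siglec-1 holds neighbouring sugars that shield it from one high-affinity antibody. Digesting the sugars raises staining, which is easily mistaken for extra receptor. In both cases, the surroundings control how much target is seen.

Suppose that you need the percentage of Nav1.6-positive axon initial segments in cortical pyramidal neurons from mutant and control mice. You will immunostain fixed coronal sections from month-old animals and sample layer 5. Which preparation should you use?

Here fixation builds the surroundings, and crosslinked proteins could screen the channel as polymer or sugar does. Unequal screening would create a false deficit. In Purkinje cells, a deficit seen with paraformaldehyde can disappear with glyoxal and a better antibody, probably through less masking and stronger signal. Cortex needs its own check.

1. Perfuse with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0. Postfix overnight.
2. Select the antibody and dilution on control tissue.
3. Identify cortical segments by ankyrin-G. The Kv1.2-positive pinceau, preferred in cerebellum because ankyrin-G crowds the granule layer, serves only for Purkinje cells.
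4. Before reporting even reduced levels from paraformaldehyde material, restain both genotypes using glyoxal-fixed tissue. A real deficit should persist.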